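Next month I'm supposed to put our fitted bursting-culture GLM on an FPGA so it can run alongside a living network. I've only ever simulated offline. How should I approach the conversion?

Start by writing a fixed-point software version that advances one bin at a time exactly as the hardware will, and use it as the reference for everything else. Before that, agree on the latency you need. If several milliseconds with some jitter is acceptable, C++ on a real-time Linux machine may be enough, and it makes a good fallback. With only a month, use a board your lab already has talking to the amplifier, and a tool such as Vitis HLS or HDL Coder.

Keep the fitted bin width, and make sure each update depends only on earlier bins. Exponential filters are cheapest because each needs just one decaying state variable. For other shapes, either refit with an exponential basis or add the stored kernel into a circular buffer whenever a spike occurs. Budget early: 120 units with four basis functions need 57,600 multiply-accumulates per step, or about 0.6 ms on one pipelined multiplier at 100 MHz, so modest parallelism is plenty for 1 ms bins.

Try 16 to 18 bit weights and 32 to 48 bit states and accumulators, taking ranges from your largest simulated bursts. Use saturating arithmetic, and check slow adaptation carefully because rounding can stop it decaying. For a binary spike model, convert summed input to spike probability with a lookup table and compare it with a fresh random number from a generator such as xoshiro. For a count model, tabulate the fitted distribution's cumulative probabilities instead.

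If your fit uses negative binomial counts and a saturating nonlinearity, simplifying to Poisson with the same weights can prolong bursts, apparently because runs of empty bins help end them. Refitting under Poisson can instead make bursts rare. The size of either change is uncertain, so simulate any substitute offline first.

Confirm that the fixed-point model preserves firing rates, burst durations and intervals over several hour-long runs driven by its own spikes. Then require the FPGA to match it bit for bit with the same random stream. Next replay recorded spikes into it, then run live with stimulation off, and finally close the loop at low gain.

Leave half your time for that interface. Stimulation artefacts can be detected as spikes and cause runaway feedback, so measure their duration, blank detection accordingly and cap the stimulation rate in hardware. Keep weights and gains in writable memory so that tuning does not require a rebuild.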